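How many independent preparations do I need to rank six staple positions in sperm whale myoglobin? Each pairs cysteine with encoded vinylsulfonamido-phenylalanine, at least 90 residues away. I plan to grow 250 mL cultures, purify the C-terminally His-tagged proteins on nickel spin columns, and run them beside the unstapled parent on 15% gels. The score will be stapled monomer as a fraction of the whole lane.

The usual concern with this staple is that it leaves the mass unchanged, but yours span enough of the chain to show as faster bands on a gel. I'd think more about what your replicates have in common. Every one takes a chemically reactive protein through the same isolation. Repetition averages out scatter, but whatever that isolation does to the product stays in the mean.

In myoglobin with this electrophile, His tagging and nickel purification produce variable amounts of dimers and oligomers, including at good positions. The evidence is qualitative, and it doesn't say whether tag, resin or buffer is responsible. Those upper bands go into your denominator, so scores will be too low by differing amounts, and the best position might finish fourth however often you repeat it.

Change the route before you spend effort on replicates. Insert a TAA stop ahead of each tag. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, bind to SP Sepharose, and elute with a gradient to 500 mM NaCl, leaving out truncated material. Give every pool the same overnight incubation near pH 8.5 before scoring it. Vinylsulfonamide may reach only about half conversion even at a good site, so try chloroacetamide before abandoning one. Start with three independent tag-free preparations per position, and let their spread tell you whether close contenders need more.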